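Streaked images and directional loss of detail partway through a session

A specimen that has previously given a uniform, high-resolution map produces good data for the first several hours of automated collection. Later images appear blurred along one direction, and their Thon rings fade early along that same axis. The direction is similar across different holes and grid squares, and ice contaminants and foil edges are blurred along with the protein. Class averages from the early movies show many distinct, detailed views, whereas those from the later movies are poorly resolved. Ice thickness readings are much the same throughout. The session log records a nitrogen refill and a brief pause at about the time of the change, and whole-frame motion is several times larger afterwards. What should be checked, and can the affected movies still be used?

The likeliest cause is stage drift or vibration triggered by the nitrogen refill. Blurring of foil and contaminants in a consistent direction points to the instrument, and the good early classes clear the specimen.

Pause collection and plot motion against time. Smooth, one-way trajectories that diminish suggest thermal drift, so allow 30 to 60 minutes to settle and confirm a rate below roughly 1 to 2 Å per second. Erratic trajectories, or blur within individual frames, suggest vibration. Ask the facility staff to check for bubbling nitrogen, ice in the dewar, overfilling or anything touching the holder or column. If drift persists, reload the grid and check its clipping, then try a standard grid. Continued movement there warrants an engineer. Recheck astigmatism before restarting, although this makes rings elliptical and would not explain the extra motion.

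Some movies may be recoverable, because alignment corrects movement between frames but cannot undo blur within them. Rerun motion correction, with finer fractions if the data are in EER format, and keep movies whose rings return in all directions. Process these separately and merge them only if they improve the map from the early data, which may well suffice alone. Discard those that remain streaked.

For future sessions, set a drift threshold and a settling delay after each refill.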